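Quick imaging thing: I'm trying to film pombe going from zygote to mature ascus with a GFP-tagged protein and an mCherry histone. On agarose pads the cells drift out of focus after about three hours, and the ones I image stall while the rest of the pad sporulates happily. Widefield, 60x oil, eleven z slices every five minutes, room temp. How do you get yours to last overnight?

The stalling is almost certainly phototoxicity, since only the imaged cells suffer. The drift is probably the pad drying, with room temperature swings next most likely.

1. Cut the light about tenfold. Start with five slices 1 µm apart every 10 to 15 minutes, low intensity, 100 to 200 ms exposures and 2x2 binning. Blue light is the main offender, so take GFP less often if you can, and make sure the light is off between frames.
2. Use a thicker pad, about 1 mm of 2% agarose in nitrogen-free sporulation medium. Seal with VALAP, leaving an air pocket beside the pad.
3. Let the slide settle on the stage for 30 minutes, hold it near 25°C, and use hardware autofocus. Otherwise, autofocus on brightfield.
4. Start with freshly fused zygotes from a mating plate, so you spend no light waiting for mating.

In one overnight run, compare fields given your current dose, the reduced dose and brightfield only. Use the highest dose at which asci form on the same schedule as the brightfield controls. Drift steadily in one direction suggests drying, while wandering back and forth suggests temperature.

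If the pad still moves, stick cells to a soybean lectin coated glass-bottom dish under liquid sporulation medium. If the GFP is too dim at a safe dose, cover meiosis in shorter overlapping movies.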